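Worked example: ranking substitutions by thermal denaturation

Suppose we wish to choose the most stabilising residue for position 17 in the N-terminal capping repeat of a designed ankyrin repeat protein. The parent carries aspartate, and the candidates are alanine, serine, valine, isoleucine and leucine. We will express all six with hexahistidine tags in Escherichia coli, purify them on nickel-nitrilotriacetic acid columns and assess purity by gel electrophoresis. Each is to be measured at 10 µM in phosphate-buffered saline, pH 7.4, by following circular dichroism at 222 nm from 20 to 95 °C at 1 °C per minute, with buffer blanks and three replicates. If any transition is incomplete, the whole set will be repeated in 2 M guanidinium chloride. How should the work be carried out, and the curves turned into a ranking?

Between culture and cuvette, losses mostly affect yield, which barely matters because a monomer's melting midpoint is independent of concentration. Imidazole does carry through and absorbs in the far ultraviolet, so exchange it out thoroughly.

During heating, protein could aggregate and leave the beam, making signal loss resemble unfolding. This would have to shift variants by amounts comparable to their separation, which is unlikely for highly soluble ankyrin proteins at 10 µM. Detector voltage and signal recovery on cooling will reveal it.

Some protein may instead remain folded at 95 °C, which your guanidinium repeat addresses. Guanidinium screens charge and may alter the gap to aspartate, but is unlikely to reorder the five neutral candidates substantially.

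The plan should therefore work as written. Use a capped 1 mm cuvette, subtract blanks, and fit each curve to a two-state transition with sloping folded and unfolded baselines. Rank by mean midpoint, report each shift from the parent, and treat differences within replicate scatter, roughly 1 °C, as ties. If any curve lacks an unfolded baseline, rank all six from the guanidinium set, without mixing conditions. The highest midpoint identifies your residue.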